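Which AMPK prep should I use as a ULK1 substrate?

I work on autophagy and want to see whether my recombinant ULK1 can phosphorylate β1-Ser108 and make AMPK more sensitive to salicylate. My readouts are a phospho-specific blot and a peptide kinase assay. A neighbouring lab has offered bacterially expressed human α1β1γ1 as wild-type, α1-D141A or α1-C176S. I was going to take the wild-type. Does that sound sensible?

Take C176S. Wild-type arrives with over half its Ser108 already autophosphorylated, masking ULK1's contribution, and kinase-dead D141A cannot report activation. C176S starts without detectable pSer108 yet remains activatable, so you need no phosphatase. Support for this is narrow, so blot your starting material.

Incubate it with MgATP, with and without ULK1, trying 30 minutes first. Confirm that ULK1 produces pSer108 without pThr172, then compare activation by 10 mM salicylate. The phosphate stabilises the drug pocket, so activation should increase. Include a C176S complex carrying β1-S108A, because ULK1 also modifies other sites.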